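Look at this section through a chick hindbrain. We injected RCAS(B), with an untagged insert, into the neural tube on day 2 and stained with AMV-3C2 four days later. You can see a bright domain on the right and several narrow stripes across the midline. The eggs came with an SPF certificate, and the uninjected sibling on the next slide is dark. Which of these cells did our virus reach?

You cannot tell yet. That antibody sees Gag, which SPF embryos often make from their own proviruses, even in stripes that look just like clones. One sibling can be dark while the next is bright, so our control cannot vouch for this embryo.

Ask about the envelope instead. Those proviruses are subgroup E, and our vector is B. Take the adjacent section and apply B-specific envelope antiserum, or a probe for the B-specific regions of gp85. Check that your reagent labels known infected tissue but not uninjected Gag-positive tissue, then map only what it labels.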